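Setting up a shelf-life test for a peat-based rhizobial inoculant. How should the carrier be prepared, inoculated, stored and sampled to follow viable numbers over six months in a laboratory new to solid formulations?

Use sterile peat in small sealed bags, and sacrifice whole bags at each sampling to avoid contamination and drying. Mill the peat to pass a sieve of about 75 to 150 µm and adjust it to pH 6.5 to 7.0 with fine calcium carbonate. Pack 50 g portions in thin polyethylene and gamma irradiate at about 50 kGy, or autoclave slightly damp in polypropylene bags at 121 °C for an hour on three successive days. Even 50 kGy may leave survivors that regrow and inflate counts, so first moisten a few bags with sterile broth, incubate for two weeks and plate on nonselective agar. If anything grows within a week, autoclave the batch in polypropylene and retest.

Inject late-log yeast mannitol broth culture at about 10^9 CFU/mL to reach 40 to 50% moisture by wet weight. Trial the volume with water first, aiming for moist but crumbly peat. Seal the puncture, knead and cure for one to two weeks at 26 to 28 °C.

Store at 4 °C and 25 °C, adding 35 °C if hot transport is likely. Sample three bags at inoculation and after curing, then three per temperature monthly. Two temperatures need 42 bags, plus spares and equally moist uninoculated controls to plate at every sampling.

Shake 10 g in 90 mL sterile saline for 15 minutes and plate tenfold dilutions on Congo red yeast mannitol agar, where rhizobia usually stay pale. Allow three to five days at 28 °C, or seven to ten for Bradyrhizobium. Measure moisture each time, since drying often explains losses. Aim for at least 10^8 CFU/g at six months, subject to your national standard, and finish with a nodulation test on the host.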